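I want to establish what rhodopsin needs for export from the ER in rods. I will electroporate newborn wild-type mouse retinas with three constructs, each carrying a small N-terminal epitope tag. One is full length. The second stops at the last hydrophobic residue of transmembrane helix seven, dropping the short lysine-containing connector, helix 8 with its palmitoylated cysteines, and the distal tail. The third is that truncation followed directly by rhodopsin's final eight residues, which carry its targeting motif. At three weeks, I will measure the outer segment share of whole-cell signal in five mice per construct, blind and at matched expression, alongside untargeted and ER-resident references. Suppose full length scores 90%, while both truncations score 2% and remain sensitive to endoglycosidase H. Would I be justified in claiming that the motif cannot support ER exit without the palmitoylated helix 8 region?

A fall from 90% to 2% is far beyond what scoring noise could produce across five mice, and matched expression makes overloading an unlikely cause. The tag is tolerated on the full-length protein. Endogenous rhodopsin might carry a mutant along with it, but that would conceal a defect, whereas mine is nearly complete. Endoglycosidase H needs some care because rhodopsin's mature glycans are only modestly processed, but if the truncations also resemble my ER reference, I accept that they are retained.

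What did my cut remove, though? Along with helix 8 and its palmitates, it took the connector and its lysine. Positive charge just beyond a transmembrane segment helps hold that end in the cytoplasm. Helix seven may particularly need this help, since it contains polar residues, including the retinal-binding lysine. Ending the protein there also means that translation finishes while the helix is still inside the ribosome. It could fail to insert, slip into the lumen or pack badly, and ER quality control would then retain the protein.

Adding the final eight residues restores no positive charge. If that end enters the lumen, the motif never meets the cytoplasmic machinery that reads it. Even with correct insertion, it sits against the membrane, where it may be out of reach. Both truncations would then score 2% whether or not export specifically requires helix 8. Their agreement cannot tell me that an available motif was tried and failed.

I do not know that insertion goes wrong, and helix 8 may well matter for folding or export. But these constructs cannot separate the explanations, so I would report only that appending the motif does not rescue this truncation.

Before claiming more, I would rebuild the pair with the native connector retained and a hydrophilic spacer replacing helix 8 and the intervening tail. I would check orientation using versions with a glycosylation site in that spacer, which should remain unmodified if the tail faces the cytoplasm.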